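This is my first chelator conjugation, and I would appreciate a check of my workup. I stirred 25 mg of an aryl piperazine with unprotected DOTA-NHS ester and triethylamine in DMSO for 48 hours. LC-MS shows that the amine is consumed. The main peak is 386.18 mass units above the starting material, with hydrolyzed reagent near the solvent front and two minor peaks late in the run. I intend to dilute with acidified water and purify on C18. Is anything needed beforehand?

Your plan is fine as it stands. An extra step is worthwhile when the coupling uses unprotected DOTA-p-nitrophenyl ester, since part of the conjugate may then carry extra nitrophenyl groups, which about 3 hours at 70 °C will remove. You used the NHS ester, so nothing in your flask can supply those groups, and the late peaks cannot be those adducts. Dilute, filter and purify directly in water/acetonitrile with 0.1% TFA. Collect the main peak, confirm its mass and purity, and freeze-dry the clean fractions.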